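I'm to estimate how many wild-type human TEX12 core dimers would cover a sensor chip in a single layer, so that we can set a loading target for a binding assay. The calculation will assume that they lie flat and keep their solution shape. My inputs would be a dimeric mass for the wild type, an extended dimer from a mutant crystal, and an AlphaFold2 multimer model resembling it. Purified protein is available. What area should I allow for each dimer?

Most people would multiply the crystal dimer's length by its width. That would give me the footprint of the wrong object. In solution, the wild-type TEX12 core dimer is as little as half as long as those models, and it has the thickness of four helices. Its mass can't reveal this, and the mutations that permit crystallisation change the solution structure.

Simply halving the area won't do, since the width changes too. I'll get both dimensions from size-exclusion-coupled small-angle X-ray scattering on our own sequence, loading above 5 mg/ml and analysing a peak dominated by one species.

Length L comes from where the distance distribution, P(r), ends. The cross-sectional radius Rc comes from the linear part of ln[qI(q)] = constant − q²Rc²/2, with I the intensity at scattering vector magnitude q. I expect the four-helix range of 10–14 Å, compared with 8–9 Å for two helices.

Next I'll fit hairpin models, the likeliest arrangement, against the complete curve. Rc is a radius of gyration, so I'll read the outer width W from the fitted model. I'll allow roughly L × W per dimer, treat chip area divided by that footprint as a ceiling, and set our target below it.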